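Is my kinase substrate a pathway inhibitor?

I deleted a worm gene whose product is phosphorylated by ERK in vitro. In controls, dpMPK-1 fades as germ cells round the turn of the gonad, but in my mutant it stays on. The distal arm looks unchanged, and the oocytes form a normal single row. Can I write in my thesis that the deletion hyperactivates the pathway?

Signal persists at the turn whenever phosphorylation of MPK-1 there outpaces its removal. That can follow loss of a simple inhibitor, but it might also follow loss of a substrate that both carries the message and supplies negative feedback. In the second case, the kinase stains brightly while accomplishing less.

So you cannot claim that yet. Your description resembles rskn-1 loss, which suppresses activated Ras and enhances weak mpk-1, although feedback is only a plausible explanation for it. The activation associated with small Ras oocytes occurs in early pachytene, where you see no change. With a candidate substrate, take suppression seriously.

Settle it by making doubles with let-60 gain of function and with weak mpk-1. Compare them with singles and wild type at 20 and 25 °C. Bigger oocytes in both doubles than in the respective sensitized singles indicate reduced output, while smaller ones support hyperactivation. Confirm the location by staining marker-labeled genotypes together, and check phospho-HTP-1.

An analogy to lip-1 won't help, because labs disagree about its direction. It too must be tested for the particular region and output.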